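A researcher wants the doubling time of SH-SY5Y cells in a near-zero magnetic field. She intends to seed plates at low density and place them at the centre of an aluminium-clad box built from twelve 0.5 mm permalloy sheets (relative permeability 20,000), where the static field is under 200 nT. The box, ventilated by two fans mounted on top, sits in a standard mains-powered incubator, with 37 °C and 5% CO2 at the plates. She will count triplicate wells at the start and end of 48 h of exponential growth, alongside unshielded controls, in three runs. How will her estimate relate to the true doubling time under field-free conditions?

Permalloy shields by giving magnetic flux an easy path around the enclosed space. This works for slowly alternating fields as well as static ones, and at mains frequency, eddy currents in the permalloy and aluminium add further attenuation. With 6 mm of alloy at a relative permeability of 20,000, a box a few tens of centimetres across should reduce fields by roughly several hundredfold, consistent with the residual below 200 nT.

The incubator and fans do generate alternating fields, but these meet the same shield. A few microtesla outside would fall to roughly tens of nanotesla or less. Fields from small fan motors also decline steeply with distance, so little that leaks through the vents reaches the central plates. Such residuals are too small to be a credible influence on the counts.

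Temperature and CO2 are correct at the plates, and growth is exponential throughout. Her estimate, calculated as 48 h × ln 2 / ln(final count/initial count), should therefore agree with the true field-free doubling time within normal counting and run-to-run error.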